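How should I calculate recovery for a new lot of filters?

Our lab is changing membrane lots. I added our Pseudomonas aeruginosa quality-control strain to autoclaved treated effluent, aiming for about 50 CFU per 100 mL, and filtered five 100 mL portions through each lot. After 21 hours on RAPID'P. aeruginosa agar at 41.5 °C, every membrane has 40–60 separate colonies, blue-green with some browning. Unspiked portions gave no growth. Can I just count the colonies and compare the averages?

Yes, direct counting is right for this experiment.

You would need more if the effluent still held its living flora. In that case some other organisms form convincing colonies on the membrane even though they cannot grow directly on the agar. The remedy is to restreak all blue, green and brown colonies on the same medium and keep those that regrow in a target colour. Around a quarter fail, while almost all P. aeruginosa come through.

But you autoclaved your effluent and then added a single known strain, and your unspiked portions grew nothing. There is no background population for a restreak to remove, so proceed in the ordinary way.

1. Check your records to make sure both lots received the same well-mixed suspension, agar batch and incubation.
2. Count every colony on each membrane. Include those with browning, which is a normal appearance for P. aeruginosa on this medium. Your plates are all inside the useful range of 10–80 colonies.
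3. Calculate CFU per 100 mL as 100 × colonies ÷ millilitres filtered. With your 100 mL portions, this equals the colony count.
4. Work out the mean and standard deviation of the five replicates for each lot.
5. Calculate relative recovery, in percent, as 100 × the new lot's mean ÷ the old lot's mean.
6. Compare that value with the acceptance limit in your laboratory's procedure, and report the individual counts and blanks alongside it. Counts near 50 have a standard deviation of about seven from random sampling alone, so small differences between membranes are expected.

Describe the result as the relative recovery of your control strain in sterilised effluent. That answers your question about the two lots, although it does not measure how selective the method is with natural samples.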